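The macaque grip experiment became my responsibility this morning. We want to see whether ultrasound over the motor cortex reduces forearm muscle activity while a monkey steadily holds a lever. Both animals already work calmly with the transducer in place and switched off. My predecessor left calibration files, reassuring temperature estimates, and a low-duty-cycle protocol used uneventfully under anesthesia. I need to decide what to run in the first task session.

I should find each monkey's tolerated intensity before collecting any grip data. With the camera running, I will deliver about ten seconds of suppressive pulsing and watch for head shaking or sudden movement. After a reaction, I will turn the intensity down and repeat until the animal remains undisturbed.

Copying the old setting would assume that tissue safety guarantees awake tolerance. Neither a low duty cycle nor familiarity with the equipment ensures that. The cause of such reactions is unknown, although the scalp does meet the beam before the skull weakens it. A startled monkey loosening its grip could look just like successful suppression.

Sheep often settle near a third of their anesthetized intensity, around 5 W/cm² pulse-average in situ, with suppression still measurable. That evidence is narrow, and humans typically report no scalp sensation at higher intensities, so my monkeys may differ considerably.

I will log each final setting, reuse it off target, and randomize those sessions with on-target and no-ultrasound sessions. Then I will look for a reversible contralateral decrease confined to on-target runs.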